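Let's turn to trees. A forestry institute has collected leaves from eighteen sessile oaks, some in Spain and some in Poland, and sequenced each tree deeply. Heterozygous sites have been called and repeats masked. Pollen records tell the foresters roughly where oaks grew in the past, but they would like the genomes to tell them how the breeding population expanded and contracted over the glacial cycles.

You would use PSMC here, and you should budget for three fits per tree. Only the `-p` option changes. Use `"4+25*2+4+6"`, which leaves the youngest interval whole, then `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`, which divide it.

Why bother? PSMC sometimes draws a towering recent step that looks like a population explosion. Dividing the youngest interval may cure that, but it may also put a tower into a curve that had none. Two oaks can respond in opposite ways. Both divided runs can even share the error, which is why you always need the undivided one.

Now lay each tree's curves on top of one another. A tower missing from any run is probably artificial. Keep whichever run has the least extreme lone steps, tree by tree, and report your choices. A hill spanning several steps counts for nothing against a run. If all three show the tower, call that period unresolved.

Support for this practice comes from one mammal species, so test your oak result with SMC++, and don't interpret roughly the latest thousand generations.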